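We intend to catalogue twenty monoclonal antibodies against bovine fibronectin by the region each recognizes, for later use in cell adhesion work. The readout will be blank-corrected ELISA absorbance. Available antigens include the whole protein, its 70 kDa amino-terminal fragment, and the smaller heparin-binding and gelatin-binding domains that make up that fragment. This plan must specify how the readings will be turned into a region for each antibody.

Each reading comes from a separate preparation on plastic, so a fragment may not display everything its domains do. On SARS-CoV-2 spike, antibodies can miss S1 while binding its N-terminal domain and the trimer. That evidence is confined to two commercial fragments, and fibronectin may behave differently. We will therefore test all antibodies on all four antigens at equal molarity, with controls that bind both domain and fragment. A negative 70 kDa result will exclude neither domain. Positive domains will remain leads until mutations and competition in whole fibronectin agree.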